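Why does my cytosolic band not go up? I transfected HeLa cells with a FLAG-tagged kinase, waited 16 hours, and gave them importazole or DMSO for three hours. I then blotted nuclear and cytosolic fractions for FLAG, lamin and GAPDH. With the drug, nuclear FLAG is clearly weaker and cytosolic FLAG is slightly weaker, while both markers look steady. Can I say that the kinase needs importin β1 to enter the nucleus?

The usual reading treats nuclear loss as protein stranded in the cytosol, but that assumes a constant total. Importazole can lower the abundance of transiently expressed proteins within three hours, so both bands may fade even while import is blocked. Long-lived markers can miss this.

Repeat the experiment alongside a non-nuclear FLAG protein driven by the same promoter, giving both constructs drug and DMSO. The control's cytosolic loss estimates the general decline, and its nuclear signal marks background.

Check fraction purity, then calculate N = nuclear FLAG/lamin and C = cytosolic FLAG/GAPDH. For each of at least three independent experiments, find R = (N_drug/N_DMSO)/(C_drug/C_DMSO), which cancels a uniform drop.

You can infer impaired import if R is reproducibly below one, your nuclear signal is well above background, and the control shows no similar nuclear loss. Equal proportional losses suggest only that there is less kinase.

The evidence for this decline is narrow, and labs disagree. Your control may not track the kinase either, so blot drug and DMSO whole lysates for both.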